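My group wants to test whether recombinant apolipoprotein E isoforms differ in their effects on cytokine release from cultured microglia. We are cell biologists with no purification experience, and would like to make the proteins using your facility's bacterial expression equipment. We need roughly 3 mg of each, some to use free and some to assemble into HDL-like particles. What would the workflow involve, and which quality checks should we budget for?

Making 3 mg of each is realistic, and your main challenge will be endotoxin, which binds apoE and itself triggers microglial cytokine release. Allow about two months with training, starting from 2 liters per isoform.

I'd express cleavable His-thioredoxin fusions, ideally in ClearColi, whose modified LPS barely activates human TLR4. Follow with nickel purification including a 0.1% Triton X-114 wash in the cold, thorough detergent removal, tag cleavage, refolding from guanidine and gel filtration. Process the isoforms identically, using endotoxin-free supplies. For particles, use cholate dialysis at roughly 100 POPC per apoE, then gel filtration to remove free protein.

Budget for reducing and nonreducing gels (E2 and E3 form disulfide dimers), intact mass to confirm each isoform, and protein and phospholipid assays to match doses. Measure phosphorus in a washed chloroform and methanol extract of each free isoform too, since bacterial phospholipid may survive purification unseen on gels. If levels aren't low and similar, add an on-column CHAPS wash, dialyze and retest. Check particle size by native gel and DLS. Test every final sample for endotoxin, with spike recovery because apoE and lipids can mask it, aiming below 0.01 EU/mL in the medium. ClearColi material still registers in LAL tests, so it needs a TLR4 reporter assay matching your microglia's species.

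Include buffer-only and lipid-only controls, and use two independent preps per isoform so that a batch difference can't pass for biology. If endotoxin persists, switch to mammalian-expressed apoE, which is also worth buying for a small pilot.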